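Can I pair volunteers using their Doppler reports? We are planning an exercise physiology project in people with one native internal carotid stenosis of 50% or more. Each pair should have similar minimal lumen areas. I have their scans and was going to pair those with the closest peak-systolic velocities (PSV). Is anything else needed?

You also need lesion length. From about 7 mm, longer stenoses run faster at equal area, despite their extra resistance, so they look tighter than they are. Measure the whole narrowing in its longest diastolic view (L, mm). Velocity tracks length over area, so pair on A = 0.31 × L/(PSV − 2.02), which gives a rough area in mm² provided PSV is well above 2.02 m/s. Results vary among labs, so first check against reference imaging that this beats PSV alone in your volunteers.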